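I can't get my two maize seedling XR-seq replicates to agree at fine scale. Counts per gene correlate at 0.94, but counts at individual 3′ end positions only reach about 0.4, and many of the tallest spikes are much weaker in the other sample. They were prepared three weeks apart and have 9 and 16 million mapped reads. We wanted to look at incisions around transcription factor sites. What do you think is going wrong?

My best bet is sparse counts. Maize has a genome of over two billion bases, so 9 to 16 million reads leave most positions with zero or one. Genes pool many positions, and differences in gene length help their correlation along. The tallest spikes in one sample will also tend to be lower in the other simply because you picked the extremes.

To test this, deduplicate, randomly split the larger library in half, and subsample the smaller to match, reducing all three further if needed. Compare the halves with each other and with the other replicate at 1, 5, 10 and 50 bases. If both comparisons are equally poor, sampling is the main limit. If the halves agree much better, the preps differ.

In that case, look first for PCR jackpots, which appear before deduplication as spikes of reads with identical starts and ends. Coordinate deduplication removes them but also flattens real hotspots, so use UMIs, more input and the fewest workable cycles next time. Check too that spikes survive excluding multimappers and organellar reads.

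Next, compare length histograms and terminal bases. Different lengths suggest gel cutting or degradation, so compare matched lengths and standardise the gel window and harvest time. For UV damage, a shift in the dipyrimidine peak relative to the 3′ end points to nibbling or inconsistent trimming. Different terminal base preferences suggest ligation bias, which randomised adapter ends reduce.

Also check the three genomic bases just past each 3′ end. Excess matches to your adapter's start (usually TGG), especially in short reads, suggest that PCR misprimed on insert bases, which were then trimmed as adapter. If so, exclude matching reads of all lengths, and matching control sites, before mapping incisions.

You can probably still answer your question by pooling hundreds or thousands of sites per factor family, ideally supported by binding or accessibility data. Align them on the motif, keep strands separate, and see whether each replicate gives the same profile. Compare against sequence-matched controls, or better still Damage-seq, since both the motif and the bound protein affect where lesions form.

If individual sites are essential, prepare new replicates side by side and consider target capture, as modestly deeper sequencing won't close the gap.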